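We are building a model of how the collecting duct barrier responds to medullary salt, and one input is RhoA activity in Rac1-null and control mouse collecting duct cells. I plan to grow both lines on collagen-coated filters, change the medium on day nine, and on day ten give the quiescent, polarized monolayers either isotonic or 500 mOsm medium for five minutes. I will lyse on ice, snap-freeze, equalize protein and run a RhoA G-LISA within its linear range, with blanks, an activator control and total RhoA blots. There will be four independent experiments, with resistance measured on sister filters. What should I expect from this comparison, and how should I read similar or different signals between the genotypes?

Expect salt to raise active RhoA in the controls, probably modestly. Going from about 300 to 500 mOsm can remove up to 40% of cell water within a minute or so, and RhoA can respond on a similar timescale, so five minutes is reasonable. The null cells may start higher because Rac1 often restrains RhoA, but I am less sure of that, since a stable line has had time to adapt.

Stimulation from feeding should have faded after a day, and your isotonic arm covers the medium exchange. Material should suffice, as a square centimetre of monolayer gives roughly 50 to 100 µg of protein and a well needs a few tens at most. Quiescent cells could read near background, but your blanks and activator will reveal that.

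The route of exposure could matter more. Collecting duct apical membranes can be fairly watertight, so salt added only from above might shrink a leaky null monolayer faster than a tight control, mimicking a signalling difference.

Precision limits what similarity can mean. If paired ratios scatter by 20%, four experiments give a confidence interval of about 30% either way, enough to resolve a doubling. However, if junctions hold a tenth of the active RhoA, doubling that pool adds only 10% to the lysate signal, so a change important to the barrier could pass unseen.

Go ahead, making sure both chambers receive the test medium, and compare baselines and salt responses within each experiment. A reproducible difference with similar total RhoA supports altered activation in the null line, while one that tracks total RhoA suggests altered abundance. Matching signals near the blank are uninformative. Matching signals well above it should enter your model as no large difference in whole-cell RhoA activity at five minutes, even if resistance differs.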